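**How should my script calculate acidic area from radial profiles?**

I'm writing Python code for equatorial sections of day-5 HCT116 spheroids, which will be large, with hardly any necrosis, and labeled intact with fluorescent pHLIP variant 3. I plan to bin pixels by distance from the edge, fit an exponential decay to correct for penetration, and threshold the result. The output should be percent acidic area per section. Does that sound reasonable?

Drop the exponential, and add a control input. Your profiles won't decay: expect moderate signal in the first 50 µm, a trough at 50-100 µm, and a far brighter center. That outer signal is nonspecific, so a threshold on pHLIP alone can inflate your acidic area.

Ask for matched spheroids labeled separately with K-pHLIP, which cannot insert into membranes. It stains the rim about as strongly and leaves the core dark. A workable starting point for each peptide is 2 µM for 24 hours, with gain and exposure held constant during imaging.

Have the script do the following:

1. Segment each section and compute every pixel's distance from the edge.
2. Average intensity in the same depth bins for both peptides, without forcing a curve shape.
3. Call each bin positive or negative against unlabeled sections in the corresponding channel.
4. Set `acidic = phlip_positive & ~control_positive`.

Plot both profiles together so that you can see the rim being excluded. Then report 100 times the area of the acidic bins divided by the total section area.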